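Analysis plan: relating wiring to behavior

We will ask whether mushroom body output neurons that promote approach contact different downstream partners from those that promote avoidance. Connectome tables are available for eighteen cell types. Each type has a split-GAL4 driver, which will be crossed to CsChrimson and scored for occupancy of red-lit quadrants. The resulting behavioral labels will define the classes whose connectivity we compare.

Labels will come from ΔPI = mean line PI − mean control PI, where PI = (lit − dark) / total flies. Controls will be empty split-GAL4 crossed to the same effector, treated identically and interleaved. Such flies can favor red light even when empty GAL4 flies do not. Evidence for this is limited, so we will measure the offset locally. Referencing zero could label aversive types neutral and neutral types attractive, corrupting both wiring classes. Only types that differ reliably from the control after multiple-comparison correction will enter either class.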